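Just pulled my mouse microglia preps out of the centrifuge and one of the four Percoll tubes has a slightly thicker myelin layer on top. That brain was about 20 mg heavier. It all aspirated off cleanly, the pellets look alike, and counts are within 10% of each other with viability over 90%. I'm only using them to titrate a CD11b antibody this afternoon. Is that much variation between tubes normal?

Yes, that's normal. An extra 20 mg is only about 4 to 5% of an adult mouse brain, and the myelin layer also varies a little with trituration and how tightly it packs. Matching pellets, counts within 10% and viability over 90% mean you have four good preps.

For the titration, I'd pool them so that every tube gets identical cells. Use about 50,000 to 100,000 cells in 100 µL, block Fc receptors for 10 minutes, and run six to eight twofold dilutions starting at twice the suggested concentration. Stain for 20 to 30 minutes at 4 °C in the dark, wash, and include a viability dye and a tube without CD11b antibody.

Choose the lowest concentration on the stain index plateau, and keep the same staining volume in your real experiments. If nearly everything is CD11b-positive, spiking in some splenocytes will give you a negative population to compare against.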